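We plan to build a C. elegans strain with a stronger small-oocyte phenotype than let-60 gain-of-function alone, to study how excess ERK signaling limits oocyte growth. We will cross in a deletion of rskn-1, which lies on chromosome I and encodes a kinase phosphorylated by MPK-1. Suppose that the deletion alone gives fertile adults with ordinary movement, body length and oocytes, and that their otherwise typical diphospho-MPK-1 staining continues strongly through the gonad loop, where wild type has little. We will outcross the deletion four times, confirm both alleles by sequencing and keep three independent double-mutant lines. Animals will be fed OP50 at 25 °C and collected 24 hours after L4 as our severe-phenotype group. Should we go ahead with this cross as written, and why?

We are counting on more active MPK-1 to give smaller oocytes. Removing a negative regulator should achieve that, provided everything between MPK-1 and oocyte growth stays intact. The persistent loop staining does suggest that RSKN-1 restrains MPK-1, but RSKN-1 is also a substrate, so we might be removing part of the response along with the brake.

The deletion alone gives us a clue. It has strong MPK-1 activation through the loop, where oocytes begin to enlarge, yet its oocytes are ordinary. Perhaps that signal is below a threshold, or size depends on activity elsewhere in the gonad, in which case adding let-60 could still give enhancement. But one role for RSKN-1 in feedback and another in limiting growth would explain both observations, and RSK kinases commonly both relay and dampen ERK signals. Our double mutant could then stain intensely while having larger oocytes than let-60 alone.

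The practical worries are smaller. Since let-60 is on chromosome IV, linkage is no obstacle. Normal fertility, movement and length argue against general sickness from the deletion, while outcrossing and three lines address most background effects. Growth at 25 °C suits the temperature-sensitive germline allele, assuming that is ours. None of this tells us the direction of the interaction, however, and three correctly sequenced lines could all be suppressed.

So we should make the cross as an epistasis test, and drop the advance designation of the double as our severe group. We should expect no enhancement, and quite possibly partial suppression, though with only moderate confidence because the effector role is an inference. Before building experiments around these lines, we should measure oocyte size at matched positions, blind to genotype, in the doubles, both singles and wild type, all at 25 °C and 24 hours after L4. That measurement, rather than diphospho-MPK-1 intensity, should decide which strain we call severe.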